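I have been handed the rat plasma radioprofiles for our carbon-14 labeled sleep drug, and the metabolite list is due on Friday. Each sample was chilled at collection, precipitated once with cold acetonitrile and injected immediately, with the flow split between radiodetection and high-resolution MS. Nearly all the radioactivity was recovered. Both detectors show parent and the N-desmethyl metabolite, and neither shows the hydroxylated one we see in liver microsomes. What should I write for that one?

I would distrust this gap if the plasma had been through rounds of extraction, drying and reconstitution. Such handling can turn a hydroxylated metabolite into the N-desmethyl compound without losing any counts, and I would then need LC-MS of fresh, barely processed plasma.

These samples, though, were injected straight after a single cold precipitation. There was no long workup to erase anything, and I already have the fresh measurement. I will integrate the peaks normally, record the hydroxylated metabolite as not detected at the sampled times, and give the detection limit.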